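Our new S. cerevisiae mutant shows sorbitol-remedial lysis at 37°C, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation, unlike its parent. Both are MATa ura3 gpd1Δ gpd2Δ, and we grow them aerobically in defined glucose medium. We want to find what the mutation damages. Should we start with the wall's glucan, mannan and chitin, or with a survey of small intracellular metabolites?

Three symptoms of a single stress can all point to the wrong source, so it's fair to ask what else would produce them. The known alternative is glycerol retention. It raises turgor, the cell fortifies its wall, and the resulting phenotypes are mistaken for wall weakness.

That requires a supply of glycerol. Your strains lack both Gpd enzymes needed to make it from glucose, and your medium provides none. Blocking synthesis is exactly what relieves the pressure-driven phenotypes, and yours occur with the block already in place.

Start with the wall. Harvest mutant and parent at the same log-phase density, from at least three independent cultures each. Isolate and wash the walls, measure the three polymers relative to cell dry weight, and follow up whichever differs reproducibly.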